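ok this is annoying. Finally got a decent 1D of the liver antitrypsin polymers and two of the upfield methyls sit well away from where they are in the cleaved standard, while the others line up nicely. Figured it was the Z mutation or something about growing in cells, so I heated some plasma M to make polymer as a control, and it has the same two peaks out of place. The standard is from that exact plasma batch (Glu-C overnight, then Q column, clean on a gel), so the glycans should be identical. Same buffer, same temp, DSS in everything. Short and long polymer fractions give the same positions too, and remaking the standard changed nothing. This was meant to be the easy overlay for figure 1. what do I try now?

Try a standard cut with chymotrypsin. Your two polymers agree, so the odd one out is the standard, and my bet is that those methyls sense where it was cut. Glu-C cleaves after Glu354, leaving the inserted strand four residues short and shifting methyls near the foot of sheet A, and remaking it reproduces that. Chymotrypsin cuts after Met358, giving a full-length strand like the polymer's.

Digest the same plasma M overnight at 37 °C, with one chymotrypsin per 1.5 antitrypsin molecules. Pilot it and allow plenty, since much is lost as covalent complex. Stop with PMSF and repeat the Q column, pooling cleaved protein free of complex and intact monomer. If those two peaks now line up with the polymers, they were reporting on strand length.

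The other preparative suspect is extra Glu-C clipping overnight, especially at the acidic N-terminus, which a gel would miss. Get LC-MS on the deglycosylated standard alongside uncut protein. Expect a C-terminal peptide near 4.55 kDa (4.13 kDa with chymotrypsin) and a main chain accounting for the remainder. If anything is missing, shorten the digest.

If the masses are right and the chymotrypsin standard still doesn't match, you're probably seeing a real polymer feature, such as the intact linker or a subunit contact. Distinguishing those needs assignments, so compare with published antitrypsin methyl shifts.

Either way, figure 1 survives. Show both polymers over the chymotrypsin standard and mark any remaining differences, since liver and heat polymers matching is a result in itself.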